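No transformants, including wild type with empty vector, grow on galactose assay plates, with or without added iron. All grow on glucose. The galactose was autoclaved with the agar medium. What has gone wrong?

The autoclaved galactose is the likeliest culprit, since heating it with medium can degrade it and generate inhibitors. Add filter-sterilised 20% galactose to 2% final once the agar cools to 55°C.

Streak your wild-type transformant and a known Gal-positive strain that suits the selection on old and new plates, then allow four days at 30°C.

- Growth only on new plates confirms a bad batch.
- If only your strain fails on new plates, suspect a Gal-negative background. Change strain, or use a constitutive promoter on glucose.
- If both fail on both, check the nitrogen base, supplements and pH against your glucose recipe.

For the repeat assay, pregrow overnight in 2% raffinose to avoid the long lag after glucose.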